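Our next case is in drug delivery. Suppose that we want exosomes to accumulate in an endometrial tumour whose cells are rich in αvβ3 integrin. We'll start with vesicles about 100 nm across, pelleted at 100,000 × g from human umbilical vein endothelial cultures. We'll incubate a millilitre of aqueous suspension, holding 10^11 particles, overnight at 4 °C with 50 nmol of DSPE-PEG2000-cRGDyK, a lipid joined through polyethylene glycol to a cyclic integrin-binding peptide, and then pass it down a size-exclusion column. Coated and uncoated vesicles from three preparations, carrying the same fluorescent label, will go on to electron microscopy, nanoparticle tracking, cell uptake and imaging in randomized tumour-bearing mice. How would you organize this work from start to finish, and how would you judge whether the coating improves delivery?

We are adding about 300,000 lipid molecules per vesicle, far more than can insert, so the excess will form micelles that could compete for integrin. At roughly 15 nm, however, these separate from 100 nm vesicles on a column suited to exosomes. We therefore pass both groups through it, check shape and size by microscopy and tracking, and match doses by particle count and fluorescence. Next we compare cell uptake, using free cRGD to test integrin dependence. Finally, we image the mice blind over time and measure excised tumours and organs. The coating improves delivery if, across all three preparations, it raises both tumour signal and the tumour-to-liver ratio.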